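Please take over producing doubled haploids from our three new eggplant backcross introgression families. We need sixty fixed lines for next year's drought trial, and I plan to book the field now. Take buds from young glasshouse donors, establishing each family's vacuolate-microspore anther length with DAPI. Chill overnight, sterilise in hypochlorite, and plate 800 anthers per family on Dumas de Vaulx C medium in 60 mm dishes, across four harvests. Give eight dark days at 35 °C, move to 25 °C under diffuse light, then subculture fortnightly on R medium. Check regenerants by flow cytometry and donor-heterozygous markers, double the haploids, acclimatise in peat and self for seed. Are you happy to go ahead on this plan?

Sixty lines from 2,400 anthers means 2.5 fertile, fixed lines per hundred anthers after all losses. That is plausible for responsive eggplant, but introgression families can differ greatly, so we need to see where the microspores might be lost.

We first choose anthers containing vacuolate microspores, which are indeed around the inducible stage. Calibrating each family with DAPI should secure that, and the markers will catch somatic regenerants later. What remains untested is whether C medium turns these families' microspores into embryos. Every anther depends on it, so a mismatch would spoil all four harvests.

Reasoning cannot say whether the standard recipe will fail here, or what should replace it. It has been found experimentally in this crop that some backcross genotypes make only callus on C medium, however well staged, but give embryos directly on a low-sucrose, auxin-free zeatin riboside medium. The evidence is narrow, but plating more anthers is unlikely to rescue such a family.

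Before scaling up, I would split about 90 anthers per family between C medium and half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside, counting embryos and callus separately. Embryo yield should choose each family's medium, and the field booking should wait for it.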